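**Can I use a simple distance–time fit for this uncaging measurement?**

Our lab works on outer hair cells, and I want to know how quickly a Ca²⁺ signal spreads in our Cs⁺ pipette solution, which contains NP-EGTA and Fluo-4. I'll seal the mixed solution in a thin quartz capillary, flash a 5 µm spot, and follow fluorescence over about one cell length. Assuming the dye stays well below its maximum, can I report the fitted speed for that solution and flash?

Yes, the usual fit answers your question.

The trouble with these reagents comes when you load an outer hair cell through a whole-cell pipette and treat the resulting speed as the cell's own. Apex-to-base spread is then about three times slower than in intact cells loaded with AM esters, which is why intact cells are the default for cellular measurements.

Your sample, however, is a sealed tube of uniform solution, and that solution is the thing you want to describe. It has no cytosol to wash out and no attached reservoir supplying fresh chelator. Its buffering is part of what you are measuring, so there is no native state for loading to disturb.

Average the frames before the flash to get F₀, convert the movie to ΔF/F₀, and plot it against distance along the capillary and time. Fit the front's position against time over your chosen distance, and report the slope as the average speed for that solution and flash.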